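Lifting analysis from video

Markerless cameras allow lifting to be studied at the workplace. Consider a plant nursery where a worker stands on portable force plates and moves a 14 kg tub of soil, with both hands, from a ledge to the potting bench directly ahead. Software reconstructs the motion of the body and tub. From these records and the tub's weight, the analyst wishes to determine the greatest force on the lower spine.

Cameras reveal motion, but cannot show how weight is divided between hands and bench. Assigning each hand F = −(m/2)(a − g), for mass m, acceleration a and gravity vector g, works well once the tub is clear. During gradual transfer it overloads the hands. Spinal peaks therefore tend to be displaced towards pickup and placement, and overstated by anything up to a quarter or so.

Locate both events from the tub's vertical path and divide the interval into quarters. Read the early and late peaks individually, regarding any outside the middle half as unconfirmed. Then examine the vertical pelvis residual, the nonphysical force that reconciles the model with the measured ground reactions. Its peak and root-mean-square should each be less than 5% of the corresponding value for net external force. Give priority to the peak, as a phase-wide summary can mask transfer errors.

Comparison with injury limits requires validation with instrumented handles. Because the evidence is limited and inconsistent, those recordings should also be used to establish whether the bias arises locally.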